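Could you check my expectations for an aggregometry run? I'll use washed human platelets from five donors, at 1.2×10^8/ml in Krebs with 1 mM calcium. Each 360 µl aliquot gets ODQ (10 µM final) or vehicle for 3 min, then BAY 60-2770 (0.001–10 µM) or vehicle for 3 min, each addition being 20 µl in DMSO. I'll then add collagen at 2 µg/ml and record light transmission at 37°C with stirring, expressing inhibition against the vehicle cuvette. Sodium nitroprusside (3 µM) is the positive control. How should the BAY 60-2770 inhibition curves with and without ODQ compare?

I start with the readout. Light transmission rises as platelets clump, so anything that weakens the collagen response looks like inhibition, whether or not it involves cGMP.

My first thought might be that ODQ, a soluble guanylyl cyclase inhibitor, should reverse the drug's effect. But ODQ works by oxidising the enzyme's haem, which prevents activation by nitric oxide. BAY 60-2770 occupies the haem pocket and preferentially activates oxidised or haem-free enzyme. ODQ therefore increases the pool on which it can act. If the drug did nothing through this enzyme, I would expect either no inhibition or inhibition unaffected by ODQ.

Then I add up the solvent. At a few tenths of a percent, or even around 1%, matched vehicle should account for a modest DMSO effect. However, two 20 µl additions to 360 µl give 10% if they are neat DMSO. That would probably suppress collagen aggregation severely by itself, and normalising to vehicle cannot rescue a control that barely responds. I would dilute the stocks in Krebs so that total DMSO is identical throughout and ideally 0.5% or less, then confirm that vehicle-treated platelets aggregate about as well as untreated ones.

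With the solvent kept low, I expect concentration-dependent inhibition in both series, with the ODQ curve shifted to the left. That means a lower IC50 and more inhibition at submaximal concentrations, although the curves may meet at the top if both abolish aggregation. The size of the shift needs measuring. ODQ alone should have little effect, and it should substantially reduce inhibition by nitroprusside, so I would include that combination to show that it worked. If the additions really are neat DMSO, I expect weak or flat traces that cannot support the comparison.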